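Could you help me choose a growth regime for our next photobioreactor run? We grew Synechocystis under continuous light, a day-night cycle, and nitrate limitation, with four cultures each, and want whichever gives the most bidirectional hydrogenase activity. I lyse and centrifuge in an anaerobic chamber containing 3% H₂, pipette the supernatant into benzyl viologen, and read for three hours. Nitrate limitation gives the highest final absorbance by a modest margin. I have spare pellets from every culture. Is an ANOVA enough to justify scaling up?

Your supernatant goes straight from the centrifuge into the dye. Even in a chamber, such extracts can show only about half their attainable peak rate and quit after roughly thirty minutes. Your ranking could reflect how long each extract lasts, which an ANOVA cannot untangle. Reassay the spare pellets with desalting followed by reduced glutathione, keeping everything anoxic.

1. Condition a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. Load 0.5 mL of cleared extract and recover the protein in about 2.5 mL.
2. Quantify the eluted protein and adjust it to 0.5 mg/mL, including fresh reduced glutathione at 2.5 mM. These first two steps matter most.
3. Combine one volume with ten volumes of H₂-equilibrated buffer at 30°C, for 1 mM benzyl viologen. This dilutes the glutathione, so test including it at 2.5 mM in the buffer too.
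4. Read at 545 nm for 200 minutes within the linear range. Calibrate in matching wells with dye reduced by titanium(III) citrate.
5. Verify that neither glutathione alone nor hydrogenase-free extract produces color. Add the latter to prereduced dye as well, because reoxidation can also cause a plateau.
6. Calculate rates for minutes 0–30, the steepest 30 minutes, and minutes 120–150. Activity in µmol H₂/min/mg is blank-corrected slope per minute × mL ÷ (2 × absorbance per mM × mg protein).

Seconds in air can destroy most of the measurable activity. Glutathione at 10 mM gives partial recovery, but lengthens the lag and slightly depresses unexposed samples, so keep rescued material out of your ranking.

The benefit is not established across growth regimes, so split one extract from each into untreated, desalted, and desalted-plus-thiol portions. Then run your ANOVA on the treated peak rates, with cultures as replicates, and choose from those results.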